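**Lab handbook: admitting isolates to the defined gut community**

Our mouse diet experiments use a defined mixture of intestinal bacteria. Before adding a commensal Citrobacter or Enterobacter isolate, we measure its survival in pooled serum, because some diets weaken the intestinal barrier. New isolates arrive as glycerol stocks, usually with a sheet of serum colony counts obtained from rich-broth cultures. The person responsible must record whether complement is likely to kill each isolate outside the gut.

The natural first move is to revive the stock in LB and reproduce the supplied counts. Agreement would leave the question open, since E. coli killed after LB growth can multiply in serum after minimal-medium growth. Its relatives need the same check.

1. **Grow isolates and controls in two media.** Use LB and M9 salts containing 0.4% glucose, 2 mM MgSO₄ and 0.1 mM CaCl₂. This step can reverse the verdict. Do not assume that bile, anaerobic growth or older broth cultures can replace it.
2. **Keep the M9 minimal.** Wash starters and dilute 1:100 to limit carryover. Add required supplements only, omitting iron, yeast extract and casamino acids.
3. **Incubate for 16–24 hours at 37°C.** Match phases using growth curves so that culture age does not confound the comparison.
4. **Wash twice in PBS.** Adjust to roughly 10⁶ CFU/mL in PBS with calcium and magnesium, which complement needs. Calibrate optical density per isolate and medium. Assay promptly, since recovery in broth could undo the conditioning.
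5. **Include gut-derived cells where feasible, especially if the media disagree.** Collect fresh feces after five days of single-strain colonization of germ-free mice. Suspend, clear debris by a slow spin, and wash. Never regrow them, as gut adaptation may be lost.
6. **Combine cells and serum at one part to nine.** Run normal and heat-inactivated portions of one pool to isolate complement's effect. Count at zero, one and three hours.
7. **Compute uncapped F = CFU(t)/CFU(0).** Capping would hide replication, which appears as F above one. Use log₁₀(F inactivated/F normal) for complement's contribution.
8. **Repeat on other days and record all conditions.** Classify by the highest survival, and verify sensitive and resistant controls in both media, since controls can shift too.

Evidence that fecal cells resemble M9 cultures is slim and excludes mixed communities, so check your own isolate through step 5. Serum growth signals a hazard without demonstrating disease.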